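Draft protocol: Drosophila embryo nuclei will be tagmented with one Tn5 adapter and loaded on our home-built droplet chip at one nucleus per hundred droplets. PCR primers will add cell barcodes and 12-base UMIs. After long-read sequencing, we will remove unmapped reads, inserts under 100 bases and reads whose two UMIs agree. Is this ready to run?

Comments: Doublets should be rare at such dilute loading.

The weaker assumption is that agreement between random tags signals a defect. A strand whose ends are complementary can act as its own template, making agreement routine. Using one adapter creates that arrangement, so the last filter may remove sound fragments and make the chip seem inefficient.

On one platform with mammalian cells, about four in five dual-barcode reads match, probably because strands fold and copy their own tags. These are normal products. Flies on your chip may give a different split, so amend the analysis before running:

1. Remove the UMI filter, and retain matched, unmatched and single-barcode reads.
2. Reverse-complement one tag and tabulate within-read UMI edit distances.
3. Repeat with UMIs shuffled within cells. Copying should give a peak at zero far above this background.
4. If it does, set a cutoff that few shuffled pairs pass, and let UMIs within it correct each other.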